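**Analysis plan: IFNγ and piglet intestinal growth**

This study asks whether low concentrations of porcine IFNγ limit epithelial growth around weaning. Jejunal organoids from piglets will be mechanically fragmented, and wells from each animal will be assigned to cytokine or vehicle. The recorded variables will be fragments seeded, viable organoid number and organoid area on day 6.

The primary analysis will compare areas in wells dosed after 24 cytokine-free hours, with counts reported separately. Freshly injured mouse fragments establish poorly in even 0.25 ng/mL IFNγ, whereas those rested for 90 minutes tolerate it. Treatment at seeding could therefore masquerade as growth suppression despite vehicle controls. Exposure will last four days, as five may deplete stem cells.

Because these intervals come from mice, a pilot will compare organoids per seeded fragment under immediate and delayed treatment, with matched vehicles. Losses after delayed treatment will prompt longer recovery or a lower dose.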